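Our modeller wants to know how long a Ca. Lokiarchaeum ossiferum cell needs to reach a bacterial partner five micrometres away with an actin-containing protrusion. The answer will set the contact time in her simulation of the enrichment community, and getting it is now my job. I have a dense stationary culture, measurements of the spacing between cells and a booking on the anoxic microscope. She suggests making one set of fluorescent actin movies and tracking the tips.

For steady growth, contact time is distance divided by speed, so any slowing caused by my measurement goes straight into her simulation.

First I need a stain that shows the protrusions at all. FastAct_X sounds ideal for rapid turnover, but that advantage belongs to eukaryotic cells. Like SiR-actin, it leaves Lokiarchaeum nearly dark. I will use the original SPY650-FastAct, diluted 1:1,000 into the culture and left for at least three hours in an anaerobically sealed, uncoated glass chamber.

Those movies will establish where the actin is. However, labelled protrusions grow at around half their usual pace, so tracking them would roughly double her contact time. I will therefore record an unstained portion of the same culture by phase contrast, align the frames on each cell body and read speeds from kymographs. The number I send will be five micrometres divided by the unstained speed.

I will not simply double the stained speeds, because the size of the slowdown is poorly established. My own stained-to-unstained ratio will go alongside the estimate.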